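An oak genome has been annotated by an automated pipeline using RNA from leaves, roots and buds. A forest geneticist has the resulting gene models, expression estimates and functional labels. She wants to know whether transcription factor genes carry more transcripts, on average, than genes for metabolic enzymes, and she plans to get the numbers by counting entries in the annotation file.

Consider how an entry gets there. The pipeline finds T acceptable transcripts for a gene. If it retains at most C, the file records Y = min(T, C). Values below C survive intact, whereas Y = C tells us only that T ≥ C.

Let a fraction p of a group lie at C, with an average of e transcripts discarded per such gene. All other genes lose nothing, so:

mean(T) − mean(Y) = (1 − p) × 0 + p × e = p × e.

Ordinary averaging therefore tends to penalise the richer group, and the file cannot supply e to repair it.

The same rule collapses the whole upper tail onto C, which gives her a check: tabulate all genes and look for an abrupt end or pile-up. Ensembl's release 112 salmon annotation has an apparent ceiling at ten, but oak needs its own inspection.

If she finds one, she should report p for both groups and average only genes below C in each. This estimates mean(T given T < C), leaving the overall mean unknown. If the tail fades smoothly, she keeps every gene.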